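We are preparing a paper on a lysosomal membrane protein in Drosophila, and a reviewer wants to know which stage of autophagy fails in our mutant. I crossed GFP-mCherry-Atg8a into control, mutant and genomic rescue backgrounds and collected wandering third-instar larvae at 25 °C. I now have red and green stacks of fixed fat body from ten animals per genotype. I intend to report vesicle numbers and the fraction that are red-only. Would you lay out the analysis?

The colors in your images arise as tagged Atg8a travels to the lysosome. Autophagosomes carry both fluorophores and look yellow. After fusion, acid and proteases eliminate the green fluorescence, while the more resistant mCherry remains.

Scoring depends on those labeled vesicles lasting long enough to be seen. Garland nephrocytes seem to clear the reporter too quickly, which is why reduced whole-cell GFP is used to indicate greater autophagy there. That observation is not consistent across labs, and you would need to check it with Tor and Atg5 knockdowns in that tissue. Your samples are fat body, which forms large, readily scored autolysosomes at the wandering stage, so your intended analysis is suitable.

1. Confirm that the animals share the same stage, driver and reporter dose. Staging matters especially, because developmental autophagy rises steeply before pupariation.
2. Check that acquisition settings match and that neither channel is saturated.
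3. Code the files, then select cells and planes by one rule.
4. Segment vesicles in the red channel using common size and intensity cutoffs. Label each as yellow or red-only with a single background-corrected GFP cutoff.
5. Report each class per unit cell area, and calculate red-only fraction = red-only vesicles / (red-only + yellow vesicles).
6. Average within animals and compare the three genotypes, with each animal contributing one value.
7. Verify that controls contain plentiful red-only vesicles. If possible, add Atg5 RNAi to show that these depend on autophagy.

A shortage of both vesicle classes would suggest an early defect in formation. An excess of yellow vesicles with a low red-only fraction would suggest a later failure in fusion, acidification or degradation. In that case, use Lamp1 colocalization or electron microscopy to ask whether fusion has occurred. The rescue should move the values back toward the control.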